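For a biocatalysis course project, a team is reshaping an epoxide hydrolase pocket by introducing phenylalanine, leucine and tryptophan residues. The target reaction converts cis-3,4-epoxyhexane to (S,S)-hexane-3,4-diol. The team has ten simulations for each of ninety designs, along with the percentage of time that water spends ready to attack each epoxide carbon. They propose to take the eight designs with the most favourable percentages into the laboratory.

**1. When would such percentages mislead, and does that apply here?**

They can mislead when bulky or conjugating groups are attached to the atoms that react. Selectivity may then hinge on contacts and orbital alignment found only in the transition states, which have to be computed with a DFT cluster model. Here the epoxide carbons bear small ethyl groups. The aromatic rings all belong to the protein and are not conjugated with those carbons, so the team's proposal is sound.

**2. How are the eight designs chosen?**

Average the percentages over the ten runs, using one definition of attack geometry throughout. If p is the percentage leading to the (S,S)-diol and q is that leading to its mirror image, the predicted enantiomeric excess is (p − q)/(p + q). Take the highest values that hold up across runs, preferring designs in which p is also substantial.

**3. What remains to be done at the bench?**

The team should assay those eight alongside the parent, measuring conversion and enantiomeric excess. The screen enriches for good candidates, and the measurements establish how good each one is.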